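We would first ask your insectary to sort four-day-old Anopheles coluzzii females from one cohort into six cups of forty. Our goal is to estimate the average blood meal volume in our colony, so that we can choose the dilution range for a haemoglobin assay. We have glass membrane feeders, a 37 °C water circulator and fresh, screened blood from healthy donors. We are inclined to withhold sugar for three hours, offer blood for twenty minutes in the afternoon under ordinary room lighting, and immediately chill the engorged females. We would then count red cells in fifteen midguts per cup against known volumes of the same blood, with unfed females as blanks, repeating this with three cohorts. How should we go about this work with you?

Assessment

Getting enough fed females is the first practical question. Anopheles coluzzii naturally bites at night, and three hours without sugar is a short fast, so an afternoon feed under room lights may not give the highest response. However, we need only fifteen of forty per cup, or about 38 percent. Four-day-old colony females generally take fresh, warm blood readily. Even at 60 percent feeding we would expect twenty-four per cup, give or take three, and an occasional short cup would barely affect the overall mean.

A subtler point is that Anopheles females expel fluid while feeding and concentrate red cells in the midgut. A count therefore gives the volume of original blood represented by the retained cells, which can exceed the physical volume of the gut contents. For our purpose that is the useful quantity, because haemoglobin travels with those cells. Calibrating against the same blood also accounts for differences in donor haematocrit. Some settling in the feeder could enrich the meal, but a modest shift over twenty minutes would matter little across a series of twofold dilutions.

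We might also lose cells to digestion before counting them. That process takes many hours, whereas our females will have held the blood for about twenty minutes at most before chilling slows it further. The unfed blanks will show whether gut debris is being mistaken for cells.

As for precision, human blood holds about five million red cells per microlitre, so even a small meal provides plenty to count. Counting four hundred cells from a diluted sample gives about 5 percent sampling error per female. Ninety females per cohort, repeated over three cohorts, should define both the mean and the spread far more closely than choosing a dilution range requires.

We are confident that the design suits its purpose, so we should go ahead as planned, with the insectary sorting six cups of forty from each cohort and the feeds and counts following as described.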